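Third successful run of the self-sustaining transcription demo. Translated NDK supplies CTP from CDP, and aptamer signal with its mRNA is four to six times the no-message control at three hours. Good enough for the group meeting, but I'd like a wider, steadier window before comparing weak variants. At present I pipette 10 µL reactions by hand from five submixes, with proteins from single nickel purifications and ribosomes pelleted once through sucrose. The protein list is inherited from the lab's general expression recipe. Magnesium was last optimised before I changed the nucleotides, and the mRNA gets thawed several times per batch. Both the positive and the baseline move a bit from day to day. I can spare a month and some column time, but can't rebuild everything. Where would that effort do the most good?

I'd spend the month lowering background CDP phosphorylation, starting with the inherited protein list. Remove NDK if it's still there, and trigger factor too. This chaperone is dispensable for translation, and its preparations can retain high NDK activity even after stringent repurification. Myokinase and creatine kinase may also contribute, so compare background with and without each before titrating them down.

Then spend a few days incubating each stock with ATP and CDP, measuring CTP by HPLC or aptamer transcription. Include nucleotides alone to catch contaminating CTP, and a reaction without CDP for the fluorescence floor.

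Over the next two weeks, wash the ribosomes, since one sucrose pelleting can leave plenty of host kinase. Pellet them twice from buffer containing 0.33 M KCl, 1% Triton X-100 and 6 mM magnesium, then exchange into detergent-free, low-salt buffer. Repurify only the proteins that test dirty, using two nickel passes with high-salt and detergent washes, then ion exchange or gel filtration if needed. Keep some old material and check translation after each change, because cleaning can cost yield.

Use the last week to titrate magnesium in 2 mM steps around your current value, with and without message. Freeze single-use aliquots of mRNA and of two large premixes, one for small molecules and one for proteins and ribosomes. That should remove much of the daily drift.

For the variants, run triplicates with wild type and a catalytically dead NDK on every plate. Read continuously and compare early slopes, since the baseline may be catching up by three hours.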